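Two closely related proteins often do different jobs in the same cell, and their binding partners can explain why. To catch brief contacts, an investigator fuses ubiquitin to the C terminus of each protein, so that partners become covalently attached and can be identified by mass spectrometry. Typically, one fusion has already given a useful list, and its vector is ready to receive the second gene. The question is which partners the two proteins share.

A partner is detected only if its conjugate survives until lysis. Lysine 48 of the fused ubiquitin probably seeds chains that send bait and partner to the proteasome. Wild-type ubiquitin can erase essentially all signal for one bait while sparing its close paralog, so earlier success does not justify reusing the vector.

Build both ubiquitin-activated interaction traps (UBAITs) with K48R ubiquitin, in which arginine replaces that lysine. Remake even the successful fusion, or a difference in ubiquitin may pass for specificity.

Give each bait a matched control lacking ubiquitin's last two glycines (ΔGG), and confirm by blot that only the active version forms a conjugate ladder. Purify about twelve samples of each under denaturing conditions. After normalizing to recovered bait, divide mean active intensity by mean ΔGG intensity. Test with 1,000 label permutations at a 5% false discovery rate, and exclude proteins captured by ubiquitin alone.

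The evidence is limited to one cell line, and degradation is inferred. Proximity biotinylation, which needs no fused ubiquitin, offers an independent check.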